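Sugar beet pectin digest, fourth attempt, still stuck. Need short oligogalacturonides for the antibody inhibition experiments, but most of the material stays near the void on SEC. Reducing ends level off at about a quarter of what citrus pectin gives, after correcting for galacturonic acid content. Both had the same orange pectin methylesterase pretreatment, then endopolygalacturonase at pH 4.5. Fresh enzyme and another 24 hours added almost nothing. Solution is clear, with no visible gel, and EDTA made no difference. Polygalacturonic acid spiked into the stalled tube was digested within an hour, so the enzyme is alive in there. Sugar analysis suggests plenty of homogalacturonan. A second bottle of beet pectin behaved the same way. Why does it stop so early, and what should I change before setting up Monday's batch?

Acetylation is the most likely block. Beet homogalacturonan is heavily O-acetylated, unlike citrus, and the acetyl groups hinder both orange methylesterase and endopolygalacturonase. Digestion stops once the few accessible stretches are cut, which fits your spike result. For Monday, replace the methylesterase step with cold saponification, which removes both acetyl and methyl esters.

1. Dissolve the pectin at 5 to 10 mg/mL and chill it to 4 °C.
2. Slowly stir in cold NaOH to 0.05 to 0.1 M and leave it overnight at 4 °C, checking that the pH stays at 12 or above. Keeping it cold limits beta-elimination.
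3. Adjust to pH 4.5 to 5 with acetic acid, stirring well, and dialyze into your digestion buffer.
4. Run a small endopolygalacturonase time course, sampling at 10 and 30 minutes, 2 hours and overnight, and heat-inactivate each sample. Exhaustive digestion gives mostly monomer to trimer, which may be too short to inhibit your antibody.
5. Scale up the best time point, then fractionate and desalt.

You can test this beforehand by saponifying some stalled digest, readjusting the pH and adding fresh enzyme. A jump in reducing ends over a saponified aliquot without fresh enzyme confirms that esters were the obstacle.

Some material will still run at the void, because beet pectin contains substantial rhamnogalacturonan I that this enzyme cannot digest. If the yield remains low, analyze that peak. Enrichment in rhamnose, arabinose and galactose means you have reached that resistant fraction, whereas mostly galacturonic acid calls for a longer saponification.

Saponification will also erase any epitope that depends on methyl or acetyl groups. If you only need unesterified oligogalacturonides and the beet origin doesn't matter, a partial digest of polygalacturonic acid is the easier route.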